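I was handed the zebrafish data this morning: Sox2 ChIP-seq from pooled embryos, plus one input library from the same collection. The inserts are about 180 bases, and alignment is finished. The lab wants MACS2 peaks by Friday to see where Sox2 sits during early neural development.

My reflex is to supply the input, but it would replace the ChIP's own local background estimate. If it runs low, I could get severalfold more peaks, mostly noise. That isn't well documented across factors, so I'll check here. I'll run with and without `-c`, both at `--nomodel --extsize 180 -q 0.05`. Do the input-dependent peaks stand above their flanks and beat matched random regions for Sox motifs? If so, or if the input mainly removes artifacts, it stays. Otherwise I'll deliver the no-control calls, dropping any with obvious input pileups.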